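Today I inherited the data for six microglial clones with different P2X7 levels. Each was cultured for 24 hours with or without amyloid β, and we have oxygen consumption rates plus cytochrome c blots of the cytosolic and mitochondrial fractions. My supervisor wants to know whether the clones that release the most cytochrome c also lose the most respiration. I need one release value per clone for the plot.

The usual value would be cytosolic signal over cytosolic plus mitochondrial signal, but that assumes released protein stays inside. Microglia apparently pack it into microvesicles in a P2X7-dependent way. I could be undercounting most in the high-P2X7 clones, flattening or flipping my slope.

I'll plot respiratory decline against mitochondrial loss instead. With m as mitochondrial cytochrome c divided by a stable marker such as VDAC, that loss is 100 × (1 − m_treated/m_untreated). Each clone gets its own untreated baseline, and independent repeats give me confidence intervals.

Export isn't firmly established, so I want to see it here, and low LDH wouldn't excuse me from looking. Next run, I'll clear all media at 800 × g, put the floating cells back with their harvests, and bring down vesicles at 10,000 × g. Blotting equal cell equivalents will show whether the lost cytochrome c turns up in cytosol and vesicles. Any shortfall means checking the remaining medium and labeling my axis "net depletion." I'll only trust the usual ratio if every clone has negligible extracellular cytochrome c.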